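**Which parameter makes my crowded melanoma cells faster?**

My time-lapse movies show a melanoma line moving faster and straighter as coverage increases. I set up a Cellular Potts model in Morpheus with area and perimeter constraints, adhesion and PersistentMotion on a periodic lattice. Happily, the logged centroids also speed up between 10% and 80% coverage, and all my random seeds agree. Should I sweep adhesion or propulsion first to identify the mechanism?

Rerun the density series with ConnectivityConstraint, and check whether your current cells are in pieces, before sweeping either. A Potts cell is just pixels sharing a label. Under propulsion it can split and filter through neighbours that ought to stop it, so enforcing connectivity can turn a rising speed curve into a falling one. Your seeds would all share that flaw.

1. Watch the 80% runs with one colour per cell, since centroids conceal interpenetration. Count each cell's connected components, allowing for wraparound, and plot the fragmented fraction against coverage.
2. Add the constraint at every coverage, leaving all other settings alone, and overlay the speed curves.
3. Make sure isolated cells still move realistically, because some moves are now rejected. Recalibrate if necessary, then repeat over plausible propulsion strengths and contact energies. The affected parameter range is not established, so you need your own measurement.
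4. If fragmentation and the speed-up go away together, treat the speed-up as an artefact. If whole cells still accelerate, remove adhesion, any alignment and other terms one at a time.

Then test more than speed. Simulate each field's observed density, drop the equilibration period, and measure over roughly 50 Monte Carlo steps to suppress jitter. Calculate C(τ) = ⟨e(t)·e(t+τ)⟩, where e is the unit direction of movement. Fit φ·exp(−τ/τp) without lag zero and inspect the fit. Compare τp across densities with your movies, and be particularly wary if only speed rises. Compare clustering and neighbour alignment too, though even unsuccessful models make local streams.

If intact cells fail, let your images suggest additions. Pseudopods that both pull and adhere at their tips can raise speed and persistence together, but the support is qualitative, limited to one cluster-forming line, and misses cluster loosening at high density. Even a good match shows only sufficiency, so ruling out soluble signals still takes experiments.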